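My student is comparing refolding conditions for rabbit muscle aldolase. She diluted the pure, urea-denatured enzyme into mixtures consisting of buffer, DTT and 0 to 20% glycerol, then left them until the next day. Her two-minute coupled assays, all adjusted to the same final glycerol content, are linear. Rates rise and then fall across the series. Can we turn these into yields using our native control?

Yes, go ahead with the initial slopes. They would mislead if a chaperone carried into the assay were rebinding folded subunits and postponing their assembly, which makes traces curve upward. Her mixtures contain no chaperone, assembly has had all night, and the traces are straight.

Fit each two-minute trace and calculate yield (%) = 100 × (sample rate − blank rate)/(native rate − blank rate), with equal amounts of aldolase. Treat the decline at high glycerol as lower recovery under those conditions, and repeat the best condition to confirm it.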